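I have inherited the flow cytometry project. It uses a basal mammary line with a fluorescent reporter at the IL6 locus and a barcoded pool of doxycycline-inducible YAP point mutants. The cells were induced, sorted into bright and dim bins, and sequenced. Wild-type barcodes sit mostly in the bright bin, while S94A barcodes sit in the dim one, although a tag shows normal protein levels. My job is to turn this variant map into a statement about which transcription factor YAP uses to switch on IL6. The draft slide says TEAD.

I should run the reporter with wild-type YAP and TEAD depleted, and let that experiment decide the slide. A variant map identifies residues that matter, but several partners can share them. S94A weakens association with serum response factor (SRF) as well as TEAD. It can silence IL6 and mammosphere responses that grow stronger when TEAD itself is reduced, so deeper sequencing would leave me just as unsure.

I will start with qPCR to see which TEAD paralogs are present, then target them together. Empty-vector and inducible wild-type YAP cells will each receive control, TEAD or SRF shRNA, and all six populations will get doxycycline. I will set aside RNA to check that CYR61 and ANKRD1 decline with TEAD shRNA. If they hold steady, the run is uninformative. CTGF cannot serve here because both factors regulate it.

On the cytometer, I will gate live single cells and record mean fluorescence on a linear scale. My statistic is (YAP minus vector with knockdown) divided by (YAP minus vector with control shRNA). I will keep the raw histograms beside it in case the baseline moves. Close to zero, with healthy cells, supports a requirement. Close to one or higher argues against it, and a middling value could reflect partial dependence or leftover protein.

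To check the hairpins, I will restore shRNA-resistant TEAD. Versions unable to bind DNA or YAP will tell me whether any reversal involves the transcriptional complex.

If TEAD looks dispensable, I will collect RNA a few hours after induction, look for enriched transcription factor target sets, and deplete each candidate. For any hit, I will ask whether S94A weakens its association with YAP and whether its loss lowers YAP occupancy at the IL6 promoter.

Support for SRF is limited to basal-type mammary cells and is thin even there. I also cannot exclude residual TEAD by knockdown, or prove direct contact using lysates. For now, the slide will say that the serine 94 region is required.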